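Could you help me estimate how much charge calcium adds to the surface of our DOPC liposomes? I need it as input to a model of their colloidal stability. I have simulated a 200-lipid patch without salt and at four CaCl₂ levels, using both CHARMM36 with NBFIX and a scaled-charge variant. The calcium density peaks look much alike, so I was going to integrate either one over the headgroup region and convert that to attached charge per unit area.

Those peaks form as calcium enters a zone where water and headgroups are mixed. Some ions there grip lipid oxygens, while others at the same depth keep their full water shell. NBFIX discourages the grip, so on phosphatidylcholine it can produce a similar peak with far fewer ions attached. Your integral would treat both kinds as attached and hide how strongly the answer depends on the force field.

Get the charge from direct contacts instead.

1. Select all phosphate and ester carbonyl oxygens. If you later add phosphatidylserine, include its carboxylate oxygens and compare afresh, because NBFIX may then bind as much or more.
2. Find the first minimum of each model's calcium–oxygen radial distribution function, near 0.325 nm. Make sure that nudging this cutoff hardly alters the count.
3. In every frame, count ions within the cutoff of any selected oxygen, using periodic distances. An ion bridging several lipids counts once.
4. Average the count and divide by 200 to get b, the bound ions per lipid.
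5. Calculate bulk calcium as 55.5 M times the calcium-to-water ratio farthest from the membrane. Plot b against it, one point per run, alongside an experimental isotherm if available.
6. Verify that ions attach and leave repeatedly, since trapped ions also give a steady count.
7. Compute the headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, with θ measured between bond and membrane normal. Compare their shifts from your salt-free runs with NMR at matching bulk concentration.
8. Convert to attached charge density with σ = 2eb/A, where e is the elementary charge and A is the area per lipid.

Expect charge scaling to run slightly low and NBFIX much lower. This σ excludes water-separated ions, so keep your profiles for the diffuse layer in the stability model.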